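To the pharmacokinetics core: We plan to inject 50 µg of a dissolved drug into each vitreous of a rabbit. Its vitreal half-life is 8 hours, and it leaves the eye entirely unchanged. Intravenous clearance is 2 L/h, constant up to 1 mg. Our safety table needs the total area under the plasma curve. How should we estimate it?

Saturated elimination would be the usual concern, but your dose lies well within the linear range.

You are predicting what reaches one place from what leaves another, and any holding stage between them spreads out delivery. Drug leaving the vitreous can apparently pass through such a stage, so that plasma peaks at 10–24 hours when direct transfer predicts about 2. Labs disagree on how general this is, and anyone reporting a peak should check with early and late samples.

To mislead you, however, a delay needs a quantity that depends on timing, and your table asks only for total area. All of your drug reaches the blood eventually, and a low, broad curve encloses the same area as a tall, narrow one.

Use the ordinary calculation, dose divided by clearance. Sum both eyes to get 100 µg, divide by 2 L/h, and enter 50 µg·h/L. You need no transit model or additional bleeds.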